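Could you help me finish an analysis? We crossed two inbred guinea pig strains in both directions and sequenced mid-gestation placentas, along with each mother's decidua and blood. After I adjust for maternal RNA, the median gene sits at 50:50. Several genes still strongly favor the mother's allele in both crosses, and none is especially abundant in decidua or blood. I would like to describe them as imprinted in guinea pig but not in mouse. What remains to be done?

You first need to learn whose cells made those transcripts. Guinea pig trophoblast invades the uterus, and the maternal cells touching it come away with the placenta. Their specialized transcripts are diluted in whole decidua, so your adjustment can fix the median while subtracting far too little for these genes. If maternal cells supply a fraction f of a biallelic gene's RNA, its maternal share is (1 + f)/2, whichever way you cross.

1. Run RNA in situ hybridization for each candidate on sections with the uterus attached, including a trophoblast marker.
2. Treat the bulk ratio as uninterpretable wherever adjoining maternal cells show signal, even if trophoblast does too.
3. Measure the alleles in cultured trophoblast from both crosses, after checking by genotype that the cultures are purely fetal.

Meanwhile, see whether your new candidates include any paternally biased genes. An entirely maternal list is a warning, since this error only runs that way.

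Keep the candidates out of the species comparison until step 3 supports them. For now, report maternal bias in the tissue, with trophoblast allele usage unresolved.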